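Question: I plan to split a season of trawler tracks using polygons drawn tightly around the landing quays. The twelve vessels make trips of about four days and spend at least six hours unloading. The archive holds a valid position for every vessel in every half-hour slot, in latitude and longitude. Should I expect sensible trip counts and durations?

Best answer: Yes, although your rule is of a kind that often undercounts, since it recognises an event by a single sign. It fails when real events lack that sign. With trawlers, a transmitter can stay silent through a port call, even where reporting is compulsory, and two trips are fused. Such calls have to be inferred from distance, speed and gap length, then checked against landings.

That requires a gap, and your archive has none. Every six-hour stop supplies about twelve positions at the quay. Cut the tracks at your polygons as planned, and expect correct counts, with durations good to about two reporting intervals, or an hour in four days.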